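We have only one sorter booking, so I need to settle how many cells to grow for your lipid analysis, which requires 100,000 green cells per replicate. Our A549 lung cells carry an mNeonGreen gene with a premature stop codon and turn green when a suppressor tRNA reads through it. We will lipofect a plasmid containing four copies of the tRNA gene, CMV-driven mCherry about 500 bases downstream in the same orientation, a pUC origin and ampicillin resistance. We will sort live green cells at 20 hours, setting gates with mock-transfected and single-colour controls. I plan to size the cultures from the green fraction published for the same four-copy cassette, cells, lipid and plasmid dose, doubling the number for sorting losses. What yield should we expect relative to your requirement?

Your yield is the number of live cells sorted, multiplied by the green fraction and the recovery. If recovery is about half, doubling the culture delivers just 100,000 cells, with nothing spare. So how safely can I borrow the published fraction?

Could mCherry spill into the green channel and distort the count? The colours are well separated and you have single-colour controls, so I doubt it. Could the extra DNA reduce delivery? At equal mass, enlarging a plasmid from, say, 3 kb to 4.5 kb cuts copy number by a third. That might cost some cells, but would hardly cause a collapse alone.

Will each copy make as much tRNA, though? The cassette matches, but I have not been told that its surroundings do. These genes use RNA polymerase III, and here a very strong polymerase II promoter sits only 500 bases away. CMV points away from them, which sounds reassuring. However, strong promoters also generate upstream transcription and alter nearby chromatin, and on a circular plasmid any polymerase escaping termination can come round into the cassette. Reduced tRNA output is therefore plausible, even in brightly red cells, although I cannot calculate its size from the map.

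Would that matter at 20 hours? The plasmid must reach the nucleus, the tRNA must be processed and charged, and partial readthrough must then build up enough mNeonGreen to clear the gate. Many cells may still be near that threshold, where modest dimming removes a large share of positives. Harvest time is also missing from your matched conditions. If the fraction were a third of the published value, you would collect only about 33,000 cells.

My forecast is that you are more likely than not to fall below 100,000 per replicate, possibly severalfold. Before the booking, transfect a small culture with this exact plasmid and count green cells at 20 hours on an analyser or microscope. Grow enough for at least 200,000 green cells per replicate at that measured fraction.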